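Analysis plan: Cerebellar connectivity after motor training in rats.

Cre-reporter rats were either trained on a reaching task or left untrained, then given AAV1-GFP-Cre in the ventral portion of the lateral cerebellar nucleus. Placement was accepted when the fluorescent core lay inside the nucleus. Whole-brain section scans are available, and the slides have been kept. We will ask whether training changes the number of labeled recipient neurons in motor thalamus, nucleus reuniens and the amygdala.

The ventral placement puts virus near the superior cerebellar peduncle, a probable conduit to the parabrachial nucleus. Because that nucleus innervates reuniens and the amygdala, unequal leakage could imitate a training effect despite acceptable cores.

Before counting, a blinded reader will trace the peduncle rostrally and examine the complete ipsilateral parabrachial nucleus, including its external lateral region, plus nearby cerebellar, vestibular and cochlear nuclei. Nuclear GFP will be compared with the core and ventrolateral thalamus under matched acquisition. Cells resembling the core will be scored as probably infected, and faint cells as probably transsynaptic. Reporter intensity cannot separate them.

Rats with substantial parabrachial infection or heavy labeling of its projections will be removed. In the remainder, we will plot reuniens and amygdala counts against residual infection within each group. Their cerebellar origin will remain unresolved pending retrograde confirmation. Motor thalamus, an established target, will be analyzed normally.

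This concern rests on limited qualitative evidence in mice, without validated thresholds, so we will publish our criteria and each rat's parabrachial images.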